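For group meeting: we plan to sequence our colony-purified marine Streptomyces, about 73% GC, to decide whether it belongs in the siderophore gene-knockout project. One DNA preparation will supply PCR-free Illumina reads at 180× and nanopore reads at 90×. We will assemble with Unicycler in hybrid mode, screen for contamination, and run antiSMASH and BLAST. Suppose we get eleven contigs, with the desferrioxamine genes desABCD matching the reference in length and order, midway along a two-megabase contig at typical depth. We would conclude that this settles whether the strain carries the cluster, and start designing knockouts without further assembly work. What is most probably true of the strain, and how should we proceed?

The claim is that the strain carries desABCD, and the evidence would be four full-length genes in the expected order within a long assembled sequence. For that to mislead, the sequence would have to come from another organism or be an assembly artefact.

Contamination is a poor explanation. The isolate is colony-purified, the assembly will be screened, and the genes lie within two megabases of sequence at typical depth. High GC can cause coverage gaps and base errors, but PCR-free Illumina reads at 180× combined with nanopore reads at 90× greatly reduce both. In any case, such errors would tend to break or hide a cluster, and could hardly create a correctly ordered one.

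Eleven contigs do mean that the genome is unfinished. Streptomyces chromosomes are usually linear, often with terminal inverted repeats, and repetitive polyketide or peptide synthetase genes can interrupt assembly. This would matter for a claim of absence or for a cluster at a contig edge. Here the locus is compact, is not built from repeated modules, and has about a megabase of flanking sequence on each side. A collapsed second copy could complicate a knockout, but should appear at roughly double depth, which the stated coverage argues against.

Presence does not prove expression, and the strain may make other siderophores that mask a mutant in a general iron-binding assay. Those are matters for the knockout project itself, and closing the remaining gaps would not change the finding at this locus. The result is also biologically unsurprising, since desferrioxamine genes are widely conserved in the genus.

The strain almost certainly carries an intact desABCD cluster. It belongs in the project, and knockout design can start from this contig without further assembly work.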